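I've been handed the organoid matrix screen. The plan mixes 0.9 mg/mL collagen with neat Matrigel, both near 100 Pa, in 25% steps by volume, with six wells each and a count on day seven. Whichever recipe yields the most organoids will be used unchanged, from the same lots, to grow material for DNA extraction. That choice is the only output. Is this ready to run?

These are two gels that dilute one another, and networks weaken disproportionately when diluted. So I expect stiffness to hold around 25% Matrigel and sag below both ends at 50–75%, probably because the fibrils become sparse and less connected. That would mislead anyone who attributed a difference in growth to ligands alone.

For it to mislead me, though, I'd have to be making a claim about why a recipe wins. I only need to know which one does. If the 50% blend yields most because it is soft, it will be just as soft when we make it again from the same lots. Any mechanical effect is already included in the count that we care about.

I'll run the plan as written, mixing by volume, counting six wells per recipe on day seven, and choosing the highest yield.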